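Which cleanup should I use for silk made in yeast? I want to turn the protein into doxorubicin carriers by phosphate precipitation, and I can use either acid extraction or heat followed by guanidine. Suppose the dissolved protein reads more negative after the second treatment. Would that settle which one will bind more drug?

No, because the charge ranking can flip on assembly. For one batch of bacterial MS2(9x), acid purification gives the less negative solution but spheres with about double the negative zeta potential and 1.7 times the doxorubicin uptake. Yeast-made silk needs its own comparison.

Check both stocks for nucleic acid, which also binds this drug, and make spheres from each. Leave 1 mg overnight in 1 ml of 25 µg/ml aqueous doxorubicin, spin, and assay what remains. Keep the cleanup that yields uncontaminated spheres and leaves the least drug behind.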